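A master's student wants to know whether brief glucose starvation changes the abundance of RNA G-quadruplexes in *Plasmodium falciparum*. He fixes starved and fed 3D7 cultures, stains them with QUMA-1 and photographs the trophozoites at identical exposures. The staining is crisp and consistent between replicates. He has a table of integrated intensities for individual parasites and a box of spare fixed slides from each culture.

**Question 1. The usual analysis equates whole-parasite intensity with RNA quadruplex content, but this overestimates the RNA contribution. Why?**

QUMA-1 earned its reputation for RNA selectivity in human cells. In fixed *P. falciparum*, much of its fluorescence appears nuclear and DNase-sensitive, while only part responds to RNase. One unproven explanation is that telomeric DNA quadruplexes outshine the sparse RNA structures of this A/T-rich organism. Consistent staining does not identify what is being stained. The evidence is limited and provides no correction factor, so he must test his own slides.

**Question 2. What should he do with the spares?**

He should permeabilise slides from both cultures and incubate them for one hour at 37°C in buffer alone, DNase at about 0.12 U/µl, RNases A and T1, or all the enzymes together. He then stains with 1 µM QUMA-1 and DAPI, keeping an unstained slide for background. DAPI locates the nuclei, and its loss confirms that the DNase worked.

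He should measure nucleus and cytoplasm separately wherever resolution permits. He must also compare parasites of matching maturity, because DNA accumulates during development and a starvation-induced delay could dim the cells without any change in RNA folding.

For each enzyme, he calculates a rough sensitive fraction:

(buffer-only − digested)/(buffer-only − unstained)

Fluorescence left after the combined digestion suggests nonspecific binding or incomplete digestion.

**Question 3. What may he conclude?**

A difference between fed and starved parasites is a candidate RNA quadruplex difference only if it persists after DNase and is lost after RNase. Even then, fixed cells cannot show how much RNA was folded during life. With his current table alone, he should report QUMA-1 fluorescence that probably includes substantial DNA signal and make no claim about RNA quadruplex abundance.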